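To count the plant virus genomes that start replicating in a cell, people score how often two fluorescent reporters appear together. The calculation assumes equal colour shares. If one colour is scarcer, so are two-colour cells, and the count comes out low. My takeaway is that a wrong assumption gets charged to whatever is being estimated.

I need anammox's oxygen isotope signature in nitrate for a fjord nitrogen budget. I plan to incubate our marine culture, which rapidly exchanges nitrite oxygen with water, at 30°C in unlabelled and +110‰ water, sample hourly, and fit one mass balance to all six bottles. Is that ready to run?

My imposed assumption is the equation for exchange, and my founder counts are the isotope effects. Those can drift with the water's label despite good fits, probably because they soak up exchange that the equation misses. Even the combined nitrate term, E, can fall by several per mil in heavy water, though the evidence is from one culture. Pooling my two extremes would carry that bias into the budget.

The virologists can simply estimate their colour share, but retuning my exchange rate may leave some drift. So I must make it visible. I'll run unlabelled, +25, +55 and +110‰ waters in triplicate, fit every bottle separately, and plot each parameter, including E, against water δ¹⁸O. I'll pool only if there is no trend. Otherwise I'll favour the near-natural estimates and test the budget across the full range.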